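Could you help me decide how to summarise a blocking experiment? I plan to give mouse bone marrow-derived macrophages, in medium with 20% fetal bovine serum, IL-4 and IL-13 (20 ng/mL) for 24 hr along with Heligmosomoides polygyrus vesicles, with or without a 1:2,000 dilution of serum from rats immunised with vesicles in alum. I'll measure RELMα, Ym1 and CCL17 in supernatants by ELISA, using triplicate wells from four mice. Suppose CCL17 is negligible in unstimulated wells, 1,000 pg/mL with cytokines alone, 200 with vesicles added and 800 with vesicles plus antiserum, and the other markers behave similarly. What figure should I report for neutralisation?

The usual neutralisation calculation comes from assays in which antibody acts on the inhibitor and leaves the responding cells otherwise alone. Macrophages deserve a check on that assumption, because they respond to serum components and carry Fc receptors that recognise rat IgG.

The first possibility is that the antiserum raises the markers by itself. A 1:2,000 dilution is 0.05% rat serum, added to medium already containing 400 times as much bovine serum. It supplies roughly 5 μg/mL of total IgG, mostly irrelevant and monomeric, which is a weak stimulus. Even a generous 1 ng/mL of a cytokine in the rat serum would become 0.5 pg/mL, against 20 ng/mL of added IL-4 and IL-13. The alum remains essentially in the rat. To explain the result, this trace of serum would have to quadruple CCL17 in vesicle-treated cells and similarly raise RELMα and Ym1, which is unlikely.

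The second possibility is that antibody-coated vesicles engage Fc receptors. This is plausible and could change how the vesicles are taken up and degraded, but preventing their action by that route still counts as functional neutralisation. Independent Fc signalling could shift individual markers, but would be an unlikely explanation for all three returning to near their cytokine-only values. Wells with non-immune rat serum, and with antiserum but no vesicles, would be useful confirmation, although neither concern is likely to alter the reading substantially.

The figure to report is about 75% neutralisation of vesicle-mediated CCL17 suppression at a 1:2,000 dilution. Vesicles remove 800 pg/mL and antiserum restores 600, giving (800 − 200)/(1,000 − 200). The value of 80% describes the rescued level relative to cytokines alone, which is a different quantity. The calculation should be made for each mouse and marker separately, and described as reversal of suppression, since it does not measure the fraction of vesicles blocked from entering.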